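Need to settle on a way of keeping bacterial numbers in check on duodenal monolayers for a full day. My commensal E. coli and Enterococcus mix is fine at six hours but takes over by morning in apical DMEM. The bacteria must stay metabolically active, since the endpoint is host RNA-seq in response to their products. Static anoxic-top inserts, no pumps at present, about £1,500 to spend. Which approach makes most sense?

I'd replace the apical DMEM with a low-nutrient buffer, lower the inoculum and exchange the apical fluid once or twice. DMEM supplies enough glucose and amino acids that a smaller inoculum alone only buys a few hours.

Start with prereduced, isotonic salts containing calcium and magnesium, 10 to 25 mM HEPES at about pH 7, and 0.5 to 1 mM glucose. Enterococcus needs amino acids and vitamins, so add 5 to 10% glucose-free DMEM. Keep complete, antibiotic-free medium below. Pilot 1,000, 10,000 and 100,000 CFU per insert, exchanging anaerobically at about 8 and 16 hours, and treat sterile controls identically.

Count each species at 6 and 24 hours, since nutrients leaking from below can still support growth. Choose the condition where both persist, pH and TEER hold, and acetate keeps accumulating between exchanges as evidence of activity. Leave at least four hours between the last exchange and lysis so you aren't sequencing a feeding response.

If they still take over, apply filtered, pH-matched bacterial supernatant at around 10 to 25%. It gives the best dose control, though you lose contact and short-lived products. If you need live bacteria, your six-hour exposure is a sound fallback.

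I'd avoid bacteriostatic antibiotics, which alter bacterial metabolism and can affect host transcription. Perfusion is better for multi-day work, but would probably swallow your budget.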